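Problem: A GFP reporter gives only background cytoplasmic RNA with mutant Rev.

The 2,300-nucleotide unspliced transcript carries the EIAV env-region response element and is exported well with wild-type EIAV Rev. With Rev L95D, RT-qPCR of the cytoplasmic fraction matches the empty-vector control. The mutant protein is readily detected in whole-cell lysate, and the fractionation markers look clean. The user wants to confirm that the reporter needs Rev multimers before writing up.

Likely cause: L95D impairs nuclear localization in addition to self-association. It gives this outcome whether or not the RNA needs multimers, and a whole-cell blot cannot reveal where the protein is.

Remedy: Replace the mutant. To ask whether multimerization is dispensable, append an SV40 nuclear localization signal to the C-terminus of L95D. To assign a defect more cleanly, choose E109K, which distributes normally, although its residual self-association can hide a requirement. Find either position by aligning your strain's sequence.

Verify nuclear staining and reduced co-immunoprecipitation of differently tagged copies. Then titrate Rev on your reporter and on short and long Rev-dependent controls, measuring total, nuclear and cytoplasmic RNA against wild-type and no-Rev samples.

Interpretation: Dependence is supported when your reporter suffers clearly more than the short control. A small decline with the fusion is inconclusive, because its localization recovers incompletely. If both controls fail, suspect a general protein defect. A transcript of your size with this element may well prove tolerant, but longer ones tend to be more demanding, so report the finding for this construct only.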